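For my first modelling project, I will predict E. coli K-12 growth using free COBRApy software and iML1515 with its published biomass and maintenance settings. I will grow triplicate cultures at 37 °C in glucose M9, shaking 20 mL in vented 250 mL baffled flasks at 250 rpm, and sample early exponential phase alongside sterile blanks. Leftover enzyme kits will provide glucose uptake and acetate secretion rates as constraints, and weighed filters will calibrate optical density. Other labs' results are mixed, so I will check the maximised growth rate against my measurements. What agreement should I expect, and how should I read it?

I expect growth of roughly 0.6 to 0.7 per hour, depending on the substrain. With glucose uptake around 8 to 9 mmol per gram dry weight per hour and a few units of acetate secretion, iML1515 should land nearby. Because I supply both rates, I am really testing whether it converts the remaining carbon into the right amount of biomass.

Oxygen shortage would undermine that, but 20 mL in a vented, baffled 250 mL flask at this speed should be well aerated at low density. The same venting allows evaporation, which should be slight over a few hours and will show in my sterile blanks. Acetate can be taken up again or inhibit growth, but neither should matter much so early, with glucose plentiful. M9 salts can add weight to filters, which ordinary washing removes, and the leftover kits' standards will reveal any lost activity.

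The acetate constraint also does something inside the model: it forces an overflow that growth maximisation would otherwise avoid. I therefore enter it as the measured flux, since a mere upper limit would be ignored, and I cannot claim to have predicted it. My least certain number is probably glucose uptake, a small difference between large concentrations divided by calibrated biomass. A ten percent error there moves the prediction by about as much or slightly more, and the scatter across triplicates will show me the random part of that. Other labs' mixed results could easily reflect such errors or different substrains, so they give me no reason to retune anything.

I will run it as planned, keeping the published settings and solving each culture separately. Agreement within about 10 to 15 percent is my rough expectation, and would support the model's yield in this condition without validating its internal fluxes. A consistent overprediction beyond my measurement error would suggest energy costs or secreted products that the model omits, while underprediction would send me first to my uptake and dry weight calculations.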